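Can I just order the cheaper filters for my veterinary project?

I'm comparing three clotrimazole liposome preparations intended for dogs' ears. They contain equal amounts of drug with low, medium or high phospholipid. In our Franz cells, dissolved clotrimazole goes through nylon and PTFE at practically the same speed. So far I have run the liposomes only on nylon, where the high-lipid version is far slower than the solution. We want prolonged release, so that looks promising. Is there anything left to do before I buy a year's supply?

Best answer: Run all three preparations on both materials first. Your solution contains no vesicles, so it cannot tell you whether vesicles stick to a filter. If they do, your promising result could belong to the nylon, and PTFE might even reverse the order.

Use matched pore sizes, discs presoaked in receptor medium and about six cells per combination. Include equally concentrated clotrimazole in the preparations' own solvent. Whatever you trim, keep the high-lipid version.

Sample over eight hours, correct for drug withdrawn, and fit the straight part of cumulative release per area against the square root of time. The slope gives the rate, and squaring the horizontal intercept gives the lag. Afterward, chop each disc, sonicate it for 15 minutes in ethanol and assay the extract.

Now calculate each preparation's nylon-to-PTFE rate ratio with a confidence interval. If the ratios differ beyond scatter, at least one filter is distorting your comparison. Drop any material that is slower, lags longer and holds more drug. Before ordering the other, check its receptor fluid for lipid, since escaping vesicles would exaggerate release.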